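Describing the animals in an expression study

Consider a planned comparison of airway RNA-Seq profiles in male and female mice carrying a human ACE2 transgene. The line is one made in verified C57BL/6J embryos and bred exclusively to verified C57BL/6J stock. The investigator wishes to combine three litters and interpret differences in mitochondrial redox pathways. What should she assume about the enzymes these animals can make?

Most investigators would start from the known C57BL/6J genotype, including its Nnt deletion, and here that is correct. The assumption can fail in Jackson-derived K18-hACE2 mice, a line with mixed founders in which whole cohorts can express the supposedly missing exon 9. The present line also carries human ACE2, but it was created and maintained wholly on verified C57BL/6J, leaving no route for an intact allele to enter. No additional genotyping is needed. She should treat the animals as lacking functional NNT, combine the litters and compare the sexes as planned.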